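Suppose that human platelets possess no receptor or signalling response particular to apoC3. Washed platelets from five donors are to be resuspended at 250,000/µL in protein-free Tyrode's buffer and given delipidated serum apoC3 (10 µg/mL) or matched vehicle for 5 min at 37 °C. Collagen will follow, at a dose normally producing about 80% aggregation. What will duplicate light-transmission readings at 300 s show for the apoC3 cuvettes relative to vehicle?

If this experiment gave you a misleading difference despite normal vehicle traces, the cause would have to be something that the protein preparation does and the vehicle cannot reproduce. The obvious candidate is direct membrane binding. Delipidated apoC3 forms amphipathic helices, and your buffer contains no albumin or lipoprotein to compete for it, so it needs no receptor to reach the platelet surface.

At 10 µg/mL you have about 1.1 µM, or roughly three million molecules per platelet, against some tens of millions of outer-leaflet lipids. That could matter if most of it inserted. However, apoC3 is an acidic, exchangeable apolipoprotein that prefers loosely packed or curved lipid surfaces, and it is not a cationic lytic peptide. The tightly packed, cholesterol-rich platelet membrane is a poor target, so I would expect limited binding in five minutes. Also, collagen giving 80% aggregation is near the top of the response, where a substantial loss of function is needed to move the 300 s reading much.

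The other thing that vehicle could miss is carryover of solvent, denaturant or lipid from purification. This would require a poorly cleaned stock, and nothing you describe suggests one. The protein itself adds negligible turbidity at this concentration.

You should therefore expect the apoC3 cuvettes to read essentially the same as vehicle, at about 80% aggregation, with paired differences within ordinary assay scatter of roughly five to ten percentage points and no consistent direction across donors. If a reproducible difference did appear, check LDH release and repeat with albumin and a freshly dialysed preparation before attributing it to signalling.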